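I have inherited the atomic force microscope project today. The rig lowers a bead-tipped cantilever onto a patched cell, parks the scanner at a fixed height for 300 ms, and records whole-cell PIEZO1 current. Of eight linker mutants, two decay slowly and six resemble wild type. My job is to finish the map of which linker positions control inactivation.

Parking the scanner fixes position while the cell yields, so my six negatives could be deactivating as force drops. I need cell-attached pressure clamp on all eight. I'll give 500 ms suction steps, average peak-to-end ratios at three near-saturating pressures, and test availability by comparing −60 mmHg peaks with and without 500 ms at −20 mmHg just beforehand. A position stays unresolved unless both readouts match wild type. Since findings differ between labs, I'll also check my cantilever traces for falling force and see whether the assays disagree here.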